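How can a nearly closed artery pass for a moderately narrowed one? In pregnant rats, the customary aortic clip almost stops downstream flow when placed. Tissue flow measured days later looks much less impaired, probably because the circulation compensates.

Delay also disguises potent differentiation factors in pooled stem cell screens. They act within a day, but their cells are then outgrown, leaving few to count at a late harvest. Each endpoint understates a strong beginning.

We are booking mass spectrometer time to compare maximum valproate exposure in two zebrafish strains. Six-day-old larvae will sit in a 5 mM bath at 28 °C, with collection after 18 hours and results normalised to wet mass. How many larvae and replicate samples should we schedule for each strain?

Replication here rests on a single distant endpoint, and no number of repeats recovers a signal that has already receded. Like the flow deficit or the differentiating cells, internal drug may dwindle before collection, so both maxima could be understated and a strain difference missed.

Despite constant immersion, valproate can slip from about 2.5% of the bath at one hour to 0.8% overnight. The cause is unproven and findings vary among laboratories, so budget for a check.

1. Collect at 5 and 30 minutes and 1, 3, 8 and 18 hours.
2. Pool at least six larvae and repeat on three days: 18 samples and at least 108 larvae per strain, plus controls.
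3. Calibrate in larval matrix for 0.1–10% of the bath.
4. Compare curves, fitting a plateau only if one appears.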